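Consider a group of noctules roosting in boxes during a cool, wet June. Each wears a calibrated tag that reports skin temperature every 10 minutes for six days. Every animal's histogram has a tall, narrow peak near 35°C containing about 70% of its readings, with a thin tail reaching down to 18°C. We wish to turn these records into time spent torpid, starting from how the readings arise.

A bat maintaining its normal temperature produces skin readings scattered closely around some level, W. Cooling, torpor and rewarming produce lower values. Because sampling is regular, the height of each histogram bar reflects the time spent at that temperature, and the mode identifies the most occupied level.

If a bat lay cold for days, that level could be torpid, and a cutoff beneath it would miss most torpor. We would then seek W higher in the distribution, for instance at the 80th percentile, and check that it was warm. Here the dominant peak is already near 35°C in every animal. The ordinary mode therefore estimates W.

Allowing a margin for normal scatter gives:

Cutoff = individual mode − 3°C.

A mode of 35°C yields 32°C. Noise can push one reading across this line, so we require at least two in succession. If N readings belong to such runs, torpor lasts about 10 × N minutes.

The margin's size does not follow from this argument, so vary it to see whether conclusions hold.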